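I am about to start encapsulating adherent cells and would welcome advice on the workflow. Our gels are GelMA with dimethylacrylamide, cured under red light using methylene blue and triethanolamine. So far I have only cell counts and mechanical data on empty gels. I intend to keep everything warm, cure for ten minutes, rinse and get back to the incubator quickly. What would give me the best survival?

The most useful change is to postpone warming until washing is finished. Ten minutes of light may leave the bulk of the dimethylacrylamide unpolymerised, and cells tolerate it far better in the cold. Your schedule, though quick, keeps them warm during peak exposure.

Use no more than about 2% comonomer. Once the GelMA has dissolved, cool it as far as handling permits, add newly harvested cells and fill chilled moulds. Run the lamp in a 4 °C enclosure. Stay at that temperature for one or two washes of ten minutes, allowing roughly 3 mL of medium for every 50 µL of gel. Then renew the medium and incubate.

Rehearse without cells first. An empty gel should remain intact after an hour at 37 °C, or it needs more curing. Collect new mechanical data too, and always chill for the same interval, as some GelMA gels come out stiffer after precooling.

This approach has had little testing across cell types. Confirm that yours tolerate cold, and follow survival immediately, next day and after a week, beside gels processed at room temperature.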